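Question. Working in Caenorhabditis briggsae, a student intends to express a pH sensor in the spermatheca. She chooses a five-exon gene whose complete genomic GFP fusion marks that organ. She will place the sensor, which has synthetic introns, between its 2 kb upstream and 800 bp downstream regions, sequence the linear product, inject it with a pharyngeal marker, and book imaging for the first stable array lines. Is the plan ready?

Model answer. Her evidence comes from more DNA than she intends to use. Whenever the inside of a gene is dropped, any tissue-specific switches within it are dropped too. Here four introns disappear, so she could obtain marked lines with dark spermathecae and waste her booking.

In C. elegans, the glb-12 flanks need native introns for somatic gonad expression, probably because of enhancers, and synthetic introns do not compensate. For a different gene in another species, this is grounds only for suspicion, but the plan needs a pilot.

She should try the remedy that works for glb-12, which requires no recloning. She can amplify all four introns as short PCR products, purify them, and inject the sensor at 50 ng/µL both with and without each fragment at 2–6 ng/µL. She should then score spermathecae in at least ten animals from several lines per mix, against the genomic fusion. If the flanks suffice, she can omit the fragments. If expression needs them, she should include them in every mix using this design.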